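To learn whether a carrier protein hands the tag ubiquitin to an enzyme, biochemists leave the carrier out. With a shortened form of the enzyme HUWE1, the product duly vanishes. Yet a carrier unable to hold ubiquitin can bring it back, and nobody knows how.

Malaria researchers test gene-activating domains by attaching them to the DNA-binding protein TetR, then pulling the fusion off DNA with a drug. But TetR can activate the reporter unaided. Both tests remove a whole object and credit just one of its properties.

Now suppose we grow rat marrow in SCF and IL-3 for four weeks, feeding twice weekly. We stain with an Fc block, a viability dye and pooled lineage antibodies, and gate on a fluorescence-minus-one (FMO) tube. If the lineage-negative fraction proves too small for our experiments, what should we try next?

Our FMO also removes whole objects. The antibodies correspond to the carrier or the fusion, and antigen recognition is the property getting the credit. Any other way of sticking would shrink the apparent negative fraction.

In mouse cultures, we know that this happens. Mast cells take over by three to four weeks and bind antibodies nonspecifically, forming a broad, dim population that FMO gates call positive. In rat, treat that as a suspicion and test it.

Run the full panel with each lineage antibody replaced by an isotype control of matching fluorochrome and concentration, and include a mast cell marker. Prepare it with and without heparin, which suppresses the binding in mouse cells. If the suspicion holds, mast cells should cross the FMO boundary and retreat with heparin. Then add heparin to every tube, and gate above the remaining isotype signal.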